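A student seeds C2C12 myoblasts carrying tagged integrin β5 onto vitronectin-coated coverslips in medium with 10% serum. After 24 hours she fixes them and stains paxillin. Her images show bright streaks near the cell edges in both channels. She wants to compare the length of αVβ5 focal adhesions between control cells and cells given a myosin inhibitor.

**When would vitronectin be a poor choice?**

It is slow when the goal is large αVβ5 networks, which take about ten days on it. Fibrillar collagen I gives them in one to three days.

**Does that concern apply to her?**

It does not, because she is measuring focal adhesions. These form on vitronectin within a day, and paxillin in the streaks confirms their identity.

**How should she proceed?**

She should keep her coating and timing, outline structures positive for both β5 and paxillin, and compare their mean length across independent cultures.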